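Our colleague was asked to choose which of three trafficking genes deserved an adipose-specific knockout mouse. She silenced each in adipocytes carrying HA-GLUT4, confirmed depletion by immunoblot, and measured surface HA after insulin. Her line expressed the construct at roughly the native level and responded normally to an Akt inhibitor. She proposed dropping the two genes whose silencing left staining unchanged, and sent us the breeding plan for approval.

The breeding decision should wait. A reporter can pass her checks yet miss knockdowns that impair native GLUT4, so she may be discarding the best gene. She should retest all three by staining endogenous surface GLUT4 in parental adipocytes.

Before the reporter guides further choices, she should deplete about ten established regulators in both lines and regress reporter responses on parental responses, each relative to non-targeting controls. Endogenous transferrin receptor provides the control. If its slope is near one while GLUT4's is flat, the reporter's negatives cannot justify dropping genes.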